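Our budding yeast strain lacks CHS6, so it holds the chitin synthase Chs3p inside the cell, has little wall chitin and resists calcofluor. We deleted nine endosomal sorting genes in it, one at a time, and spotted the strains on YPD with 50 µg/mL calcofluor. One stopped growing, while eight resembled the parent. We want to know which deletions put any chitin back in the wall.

Start from what stops a spot growing. Inhibition reflects both dye binding to chitin and the cell's tolerance of wall stress, and it shows only above a threshold. A small chitin gain can stay below that threshold on YPD, so your eight negatives are unresolved.

Doubling the dose increases stress on every strain. At 100 µg/mL, a trafficking mutant can fail with no extra chitin. It is therefore better to hold the dose and raise the chitin signal. Cells reportedly make more chitin on synthetic complete medium, which may carry weak suppressors over the threshold.

Use synthetic complete agar with 50 µg/mL calcofluor. The dye precipitates in this medium unless it is buffered, so first add 100 mL of sterile 0.7 M potassium phosphate, pH 7.0, per 900 mL. Spot tenfold dilutions with and without dye, grow at 30°C for two to three days, and keep strains reproducibly more dye-sensitive than chs6Δ.

The evidence is narrow, so check that chs6Δ apl6Δ responds while chs6Δ apl1Δ is spared. Confirm candidates by measuring chitin.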